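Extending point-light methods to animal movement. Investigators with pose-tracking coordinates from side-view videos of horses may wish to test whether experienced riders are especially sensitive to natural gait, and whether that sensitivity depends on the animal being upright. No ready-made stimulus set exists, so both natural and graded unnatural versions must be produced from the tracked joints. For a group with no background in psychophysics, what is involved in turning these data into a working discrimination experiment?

Most of the work lies in making unnatural gaits that differ only in coordination. Start with 10 to 20 clips of one gait from several horses, keeping about 16 to 20 joints. Fill short tracking gaps, correct swapped legs, smooth lightly, remove forward travel and standardise size. Fit each trajectory with a few Fourier harmonics so that strides loop smoothly.

Make graded versions by shifting both forelegs in time relative to the hind legs, perhaps by 2, 4, 8, 12 and 20% of a stride. Shift joint angles so that legs stay attached and keep their length. Have a rider check the results, since some shifts produce another real gait.

With human figures, shifting intact limbs can give no inversion cost, probably because both versions still look like bodies. So also make versions that desynchronise three dots within each leg, reusing the same three time offsets in random order across legs. Horses may differ, so pilot both schemes in both orientations before choosing.

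In PsychoPy, which is free, show natural and altered versions for two seconds each, in random order with random starting phases, and ask which moves more naturally. Flip both for inverted blocks. Give easy practice, then 30 trials per level and orientation without feedback, taking about 35 minutes. Pilot on five people, adjusting the levels to span near chance to near perfect.

Around 25 riders and 25 non-riders is a starting point, though only a large interaction will be detectable. Estimate each person's 75% correct thresholds with psignifit, and test whether the riders' advantage shrinks with inversion. If sessions must be short, use one intermediate level and compare accuracy. Adding a human walker tests whether the advantage is specific to horses.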